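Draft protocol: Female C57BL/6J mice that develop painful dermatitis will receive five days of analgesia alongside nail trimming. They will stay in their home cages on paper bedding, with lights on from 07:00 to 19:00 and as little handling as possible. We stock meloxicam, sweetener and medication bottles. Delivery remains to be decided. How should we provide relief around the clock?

Comments: Using those bottles would tie dosing to a behaviour with a daily rhythm. A substance that leaves the body quickly follows that rhythm, however accurately the day's amount is calculated.

Here, drinking is mostly nocturnal and meloxicam halves every 2.3 hours. Bottle weights could record full treatment while afternoon levels lay below the estimated therapeutic range, possibly leaving the mice sore. Separately, five days at 20 mg/kg/day can injure the gut and make females seriously ill.

1. Rule out that regimen. Sweetening and daily renewal won't close the gap.
2. Agree with the veterinarian on a drug with evidence of stable levels in water, with carprofen as a candidate.
3. Confirm that it relieves this condition.
4. If the regimen is untested, sample plasma at 07:00 and 19:00, early and late in treatment, and examine stomach and small-intestine histology.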